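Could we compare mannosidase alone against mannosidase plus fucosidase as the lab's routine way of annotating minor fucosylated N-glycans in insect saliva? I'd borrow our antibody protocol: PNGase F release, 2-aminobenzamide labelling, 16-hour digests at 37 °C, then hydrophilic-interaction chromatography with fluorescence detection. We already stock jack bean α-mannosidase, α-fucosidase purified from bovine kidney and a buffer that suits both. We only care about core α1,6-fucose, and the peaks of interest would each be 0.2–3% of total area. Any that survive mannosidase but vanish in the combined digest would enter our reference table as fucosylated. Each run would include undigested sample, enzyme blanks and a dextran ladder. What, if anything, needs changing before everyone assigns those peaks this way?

PNGase F won't release glycans with core α1,3-fucose, which insects can make. That excludes doubly core-fucosylated structures, but suits my interest in those with α1,6 alone. The buffer suits both enzymes, and fluorescence should detect small peaks given enough material.

The assignment rests on disappearance, though, so I need fucose removal to be the only way the second enzyme can move a peak. This fucosidase is purified from kidney, which is rich in other lysosomal glycosidases, including hexosaminidase. I don't know this lot's purity, but over 16 hours a trace could be enough. Mannosidase survivors will often be protected by terminal GlcNAc or other caps. If a contaminant removes the cap, mannosidase can continue, and a peak with no fucose vanishes only in the combined digest.

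Would my controls catch that? Enzyme blanks contain no substrate, undigested sample contains no enzyme, and the ladder only calibrates retention, so none would. Looking for the defucosylated product helps, but a 0.2% gain could be lost under a larger peak. Success with antibodies is little comfort, since their dominant glycans and products are already known.

Even pure bovine kidney fucosidase cleaves several linkages, so antennal fucose could also be entered as core. And fucosylated paucimannose glycans will move with mannosidase alone, so their original peaks must stay unassigned under this rule.

The false positives matter most, because they would persist in a shared table. I'll keep the paired digests but replace the kidney preparation with a recombinant fucosidase selective for core α1,6 linkages and active on labelled glycans. Before anyone assigns peaks, I'll run matched GlcNAc-terminated standards, with and without core fucose, at minor-peak amounts through the full 16-hour combined digest. The fucosylated one must shift by exactly one fucose, and the other must stay intact.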